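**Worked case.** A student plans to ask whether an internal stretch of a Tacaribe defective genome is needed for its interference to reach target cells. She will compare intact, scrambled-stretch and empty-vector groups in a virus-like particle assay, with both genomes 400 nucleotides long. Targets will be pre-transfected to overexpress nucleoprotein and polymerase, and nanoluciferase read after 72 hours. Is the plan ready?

**Solution.** Genome length affects interference, but her two constructs are the same size.

The weakness is that the comparison takes place under very favourable conditions. Where even an impaired sample can reach full output, differences disappear. Thus a mildly weakened bacterium can match its parent at a dose lethal to every injected insect, probably because it still overwhelms their defences.

Here the helper proteins create those conditions, probably by removing competition for machinery. They raise target signal while largely hiding interference, despite reduced minigenome packaging. Both constructs would resemble empty vector, and any requirement for the stretch would be missed.

She should make untransfected targets her primary readout, after confirming that their control signal is well above background from polymerase-free producers and declines with supernatant dilution. Each construct should be expressed relative to empty vector, and the scrambled version judged only where the intact one clearly inhibits.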